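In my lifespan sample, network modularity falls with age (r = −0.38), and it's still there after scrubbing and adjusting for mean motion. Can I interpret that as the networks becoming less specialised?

Not on that evidence alone, although it's a plausible reading, since declining network segregation across adulthood is well replicated. Modularity also falls when connectivity is simply measured less well, and motion is only one reason for that. I'd check these, in order:

1. Weaker or noisier correlations. At a fixed density, a noisier matrix admits more random edges, which lowers modularity. Adjust for mean connectivity and temporal SNR, and repeat across densities of about 5 to 20%, normalising against degree-matched null networks.

2. Unequal data after scrubbing. Older people usually lose more frames, and adjusting for mean motion doesn't fully correct that, especially if it's averaged over only the surviving frames. Correlate modularity and each edge with the number of frames scrubbed and the proportion retained, within site if you have several. If these show a dependence, revisit the denoising and inspect the most heavily scrubbed people. Cut everyone to the same amount of clean data, ideally at least five minutes, and repeat in a motion-matched subset.

3. Poorer parcel fit. Atrophy and shifted functional boundaries mix signals, making networks look blended. Adjust for within-parcel homogeneity, or use surface registration and individualised parcels.

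4. Vascular and arousal differences. Both change BOLD correlations and vary with age. Compare results with and without global signal regression, and include blood pressure or sleepiness if you recorded them.

The quickest informative check is to equalise frame counts, then plot within-network and between-network connectivity separately against age, using unthresholded matrices and fixed network labels. If within-network connectivity falls while between-network connectivity rises, that supports reduced segregation. If both shrink towards zero, suspect signal quality. If your sample includes children, fit a curve, because segregation tends to rise through development before declining.

If the effect survives, I'd write that "resting-state networks were less segregated in older participants", which also suits cross-sectional data. To claim less specialisation, you'd want evidence about function, such as reduced selectivity of task responses. If it doesn't survive, report the modularity association alongside the adjustment that weakens it, bearing in mind that covariates closely tied to age can remove real effects too.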